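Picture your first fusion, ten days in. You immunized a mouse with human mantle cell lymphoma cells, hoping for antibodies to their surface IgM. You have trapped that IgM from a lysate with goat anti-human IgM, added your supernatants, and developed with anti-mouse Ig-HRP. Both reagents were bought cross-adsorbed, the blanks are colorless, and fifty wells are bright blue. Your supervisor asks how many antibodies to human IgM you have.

You cannot say yet. Even adsorbed capture serum can trap mouse IgM, so blue may mean nothing more than "this clone makes IgM." Screen again, side by side, with protein G-HRP, which overlooks IgM. Coat those wells with F(ab')2 fragments, or protein G will light up the goat antibody itself. Your strongest candidates turn blue with both detectors, and only when lysate is present. We have little formal evidence on how common this is, so challenge your own coat with an irrelevant mouse IgM and no lysate.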